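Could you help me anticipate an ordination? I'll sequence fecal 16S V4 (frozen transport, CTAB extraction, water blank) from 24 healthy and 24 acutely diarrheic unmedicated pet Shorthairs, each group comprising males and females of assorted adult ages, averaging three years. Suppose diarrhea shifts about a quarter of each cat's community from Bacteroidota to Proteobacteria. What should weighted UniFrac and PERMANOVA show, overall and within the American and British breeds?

The detail that stands out is that these are pets, so differences in diet, household, age and sex will scatter the samples before diarrhea has any effect. To mislead you, those factors would have to track health status or create enough variation to swamp the shift. Both groups contain both sexes and have the same average adult age, and nobody is medicated. Ordinary variation among cats should therefore mainly widen the two clouds, while your proposed change pushes every sick cat in the same direction.

That change is also just the kind that weighted UniFrac detects well. The metric weights each branch of the tree by the difference in abundance beneath it, and you are moving a quarter of the community across the deep branches separating two phyla. Both are Gram-negative and readily lysed, so CTAB extraction should preserve the contrast.

Expect the diarrheic cats to be displaced from the healthy cats along a leading principal coordinate, probably the first, with Proteobacteria increasing toward the diarrheic side and Bacteroidota toward the healthy side. Some overlap is likely. With 24 cats per group, PERMANOVA should be clearly significant, quite possibly reaching 0.001, the minimum with 999 permutations. As a rough estimate, health status might explain 10–30% of the variation, depending on how different the cats are at baseline. The usual dispersion test will help describe the clouds, but the shift you specify is a real movement of the centroid.

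Within American and British Shorthairs, you should see displacement in the same direction and of similar size. If the breeds are evenly represented, about 12 cats per group will probably still give significance in each, with less precise effect estimates and often larger p-values. Since the same shift occurs in both breeds, expect little or no interaction between breed and health status.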